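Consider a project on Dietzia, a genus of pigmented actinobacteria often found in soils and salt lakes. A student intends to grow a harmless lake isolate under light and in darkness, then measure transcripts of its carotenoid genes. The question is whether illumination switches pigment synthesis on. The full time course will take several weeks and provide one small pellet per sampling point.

With irreplaceable pellets, extraction should be settled before sampling starts. Dietzia has a mycolic acid envelope, and such toughness invites mechanical disruption. In its relatives Rhodococcus and Gordonia, however, beating with 1–3 mm steel beads rarely produces RNA with visible ribosomal bands, although fine glass beads are said to work. What succeeds almost routinely in those two genera is concentrated lysozyme followed by the RNA Solo silica column.

Kinship makes this a sensible starting point for Dietzia, and a pilot shows whether it carries over. Grow three independent cultures and take 10 mg of wet cells from each. Resuspend each pellet in 100 µL of lysozyme at 40 mg/mL, leave it for one hour at 37 °C, extract with the kit and run a gel. Judge the ratio of the bands as well as their presence, since partly degraded RNA can still show both.

If recovery is poor, resolve that and repeat the pilot on spare cultures. The student should begin the time course once all three preparations supply enough RNA for the assay, with 23S:16S ratios exceeding 1.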